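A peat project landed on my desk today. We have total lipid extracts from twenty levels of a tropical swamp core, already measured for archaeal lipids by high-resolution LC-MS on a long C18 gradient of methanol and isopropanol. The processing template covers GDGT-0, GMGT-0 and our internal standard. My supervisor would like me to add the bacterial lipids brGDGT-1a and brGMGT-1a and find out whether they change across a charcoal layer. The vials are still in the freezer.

Each number in our export comes from software integrating one mass within a time window that somebody chose. If I choose badly, it will return noise or another compound without complaint.

Copying the archaeal settings would put the bridged lipid a few minutes ahead of the unbridged one. That suits GMGT-0, but the branched pair behaves differently, for reasons nobody has established. My starting expectation should be two brGMGT-1a maxima trailing brGDGT-1a by around 0.4 and 0.7 minutes. Here is my order of work.

1. I will set brGDGT-1a, m/z 1022.010, as the time reference for each level.
2. I will search m/z 1019.994 across its tail and the minute after its apex, then look through the whole run for other candidates.
3. I will narrow the tolerance to about 3 ppm. Otherwise brGMGT-1a carrying two carbon-13 atoms, only some 9 ppm lighter than the reference, could inflate the reference area.
4. I will thaw the vials and fragment each candidate. The ring-bearing brGDGT-1b has exactly my target's mass, but it sheds an entire alkyl chain easily, which a bridged molecule resists.
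5. I will borrow a characterised extract containing brGMGTs and run it on both normal and reversed phase, checking that the distributions agree and recording the delays on our gradient. This matters because the expected spacing rests on marine material and one method. Peat may hold different isomers, so I cannot insist on a tidy doublet.
6. I will total both peaks if confirmed, including whichever H⁺, NH₄⁺ and Na⁺ adducts appear, and normalise to the standard.

I can then describe changes across the charcoal. I cannot say which normal-phase isomer each peak represents, quote true compound ratios without response factors, or extend this window untested to homologues with more methyl groups.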